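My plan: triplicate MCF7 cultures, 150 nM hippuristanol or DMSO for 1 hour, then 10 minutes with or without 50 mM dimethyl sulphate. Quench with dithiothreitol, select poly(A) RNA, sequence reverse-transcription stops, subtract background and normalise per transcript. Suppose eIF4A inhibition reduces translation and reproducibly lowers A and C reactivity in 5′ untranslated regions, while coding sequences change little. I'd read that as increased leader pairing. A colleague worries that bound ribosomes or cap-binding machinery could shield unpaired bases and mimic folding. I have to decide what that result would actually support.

I need to ask which way protein occupancy would move. To mimic folding, shielding must increase after treatment. Hippuristanol prevents eIF4A from binding RNA, rather than clamping it on, and reduces ribosome recruitment. Leaders should therefore carry fewer scanning complexes, which would, if anything, raise reactivity. Coding sequences also lose ribosomes yet change little, suggesting that ribosomal shielding contributes little to this small reagent's signal.

Could stalled initiation factors compensate? Cap-bound machinery covers a short stretch, so it could explain a dip beside the cap, but hardly a decrease spread along leaders. That would require extensive new protein binding to A and C pairing faces, which is possible but less likely than refolding after a helicase is inhibited.

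Per-transcript normalisation also makes the change relative. However, coding and 3′ regions usually dominate that scale, so stable coding reactivity points to a change in the leaders themselves.

I would take the result as good evidence that leaders become less accessible on eIF4A inhibition, most likely through increased base pairing. I would check that the decrease extends beyond the cap and start codon regions. It would not identify particular helices or show that folding caused the fall in translation, since reduced scanning could itself allow refolding.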